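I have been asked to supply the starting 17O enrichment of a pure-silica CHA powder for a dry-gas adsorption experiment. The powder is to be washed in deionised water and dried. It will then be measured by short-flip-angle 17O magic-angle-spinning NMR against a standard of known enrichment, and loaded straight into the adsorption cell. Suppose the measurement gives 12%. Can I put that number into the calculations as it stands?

Water is what makes me pause. Even hydrophobic pure-silica CHA trades framework oxygen with liquid water at room temperature, so an ordinary wash can remove label while the diffraction pattern looks much the same. If my number came from before the wash, I would have to measure again.

Here, though, the measurement follows both washing and drying, and the powder is used immediately. Whatever exchange takes place is already included in the reading. I need no correction and no extra control, so I will enter 12% as measured.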